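Something slow and something impossible give the same result until you have waited long enough. If your fastest cases decide how long you wait, you will keep confusing them.

Take gene transfer into Impatiens buds. Two or three days with Agrobacterium is the custom for plants, and after that these buds show next to nothing. Give them six days and they transform well. Nobody knows why they need longer.

Or take cultured cerebellar neurons in which you suppress DPP6, a protein associated with ion channels. Record after a week and the suppression may seem to do little. After two weeks the electrical change is plain, probably because the neurons have matured, though longer suppression may contribute. What these cases share is an early verdict, whatever their mechanisms.

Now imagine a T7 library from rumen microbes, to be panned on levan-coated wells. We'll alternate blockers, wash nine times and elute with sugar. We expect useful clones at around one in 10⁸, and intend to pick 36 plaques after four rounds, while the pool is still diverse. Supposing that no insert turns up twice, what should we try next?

You may want to rebuild the library. But notice that custom chose the moment of judgment, and a steady, modest climb could still be below view. Our binders correspond to the buds, and our rounds to the days of contact. We might be abandoning a selection that is working.

No analogy gives you the rate, so here it is, on admittedly thin evidence. Carbohydrate binders can gain only about 15-fold per round, multivalent display and sugar elution notwithstanding, probably because they bind weakly and multiply slowly. After four rounds ours would be one in 2,000. Reaching 10% takes six or more.

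So amplify the round-four pool and carry on to eight. Because continued competition removes clones, archive each round. Then sequence the inserts that recur, and confirm binding with purified protein.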